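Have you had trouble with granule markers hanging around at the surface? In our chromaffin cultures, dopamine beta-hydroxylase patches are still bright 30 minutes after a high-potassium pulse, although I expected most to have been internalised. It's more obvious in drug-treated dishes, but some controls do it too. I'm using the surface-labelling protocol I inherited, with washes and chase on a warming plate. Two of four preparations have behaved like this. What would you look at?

I'd check temperature first. Dishes on a warming plate can sit several degrees below the setting, especially with cool washes, and endocytosis slows sharply. That would fit the variation between preparations. Measure the liquid in a dummy dish throughout the protocol, then try prewarmed washes and a chase in a 37°C incubator.

The other possibilities, in order, are these:

- The patches may already be inside. Retrieved membrane can stay bright and close to the surface, and a fluorescent primary or permeabilised stain shows both pools. After the chase, label surface primary with one secondary on ice, then fix, permeabilise and detect the internal pool in another colour.
- The antibody may be holding them there. If it goes on live cells, cross-linking can alter retrieval, particularly with a polyclonal or a secondary added before the chase. Try chasing without antibody and staining afterwards. If that clears them, use a monovalent Fab for uptake experiments.
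- Secretion may be continuing. Residual potassium or leaky cells will keep delivering fresh DBH, which matters if antibody is available during or after the chase. Wash thoroughly, keep the high-potassium solution isotonic and use cultures of the same age.

For the quickest answer, split one preparation between plate and incubator, each with antibody added either before or only after the chase. Take 0, 15 and 30 minute samples, include unstimulated cells, and express surface intensity per cell relative to time zero for each labelling method. Some patches can normally remain at 30 minutes, so the fraction lost is more informative than the brightest survivors.

If everything stays slow, give a five-minute pulse of fluorescent transferrin. Poor uptake points to unhealthy cells or a general endocytic problem, whereas normal uptake would make me try a shorter stimulus.

The drug effect may well be real, but get the controls consistent first, then repeat with matched vehicle and alternate the dish order so that treated cells don't always wait longest.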